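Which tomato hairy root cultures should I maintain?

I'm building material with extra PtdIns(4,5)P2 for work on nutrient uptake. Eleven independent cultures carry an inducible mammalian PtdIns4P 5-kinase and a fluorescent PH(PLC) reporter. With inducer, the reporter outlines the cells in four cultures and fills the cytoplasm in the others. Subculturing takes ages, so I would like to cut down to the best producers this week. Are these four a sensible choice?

You might end up with four modest producers and lose a better one. In Arabidopsis roots, this reporter can miss even a huge kinase-driven increase in PtdIns(4,5)P2. That evidence doesn't extend to tomato, but your images can't tell you whether the same thing is happening.

Hold on to all eleven until you have assayed their lipids. Take at least three replicates per culture, with and without inducer, plus reporter-only roots. Label with ³²P-orthophosphate, separate extracts by thin-layer chromatography, and quantify the spots. The seedling recipe, 10 µCi per sample for about 20 hours, may need adapting. Without isotope access, arrange phosphoinositide mass spectrometry.

Calculate PtdInsP2 and PtdInsP relative to total labeled phospholipid. Maintain cultures in which induction reliably lifts both PtdInsP2 and PtdInsP2/PtdInsP beyond the control response, and whose uninduced levels look normal. Plotting these values against your images will show whether the reporter works in tomato.

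A differently colored PH(FAPP1) leaving the plasma membrane would corroborate PtdIns4P consumption, though it wouldn't quantify the product.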